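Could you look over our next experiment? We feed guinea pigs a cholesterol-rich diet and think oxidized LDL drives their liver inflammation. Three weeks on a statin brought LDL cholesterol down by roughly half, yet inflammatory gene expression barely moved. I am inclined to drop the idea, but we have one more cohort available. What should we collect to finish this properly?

Use that cohort to find out whether you lowered oxidized LDL at all. Its total is approximately LDL concentration times oxidation per unit of LDL, and you have measured only the first. In mice, briefly blocking lipoprotein secretion can halve LDL while the rest becomes almost twice as oxidized, cancelling the reduction. Evidence is sparse, and your species, diet, duration and clearance-promoting drug could all change the outcome.

1. Draw blood straight into EDTA and antioxidants.
2. Run equal plasma volumes in immunoassays for oxidized phospholipids (E06) and apolipoprotein B (apoB), including native and oxidized LDL standards.
3. Base your decision on E06 per mL, requiring a drop larger than assay noise and control scatter. Keep E06/apoB separate, as it describes the average particle.
4. Verify by measuring hydroperoxides in gel-filtered LDL at equal protein, then multiplying their fold change by the fold change in LDL.

If the total has held, add a treatment that reduces oxidation, with its own control group, and confirm depletion again. Unchanged inflammation counts against your idea only once exposure has really fallen.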